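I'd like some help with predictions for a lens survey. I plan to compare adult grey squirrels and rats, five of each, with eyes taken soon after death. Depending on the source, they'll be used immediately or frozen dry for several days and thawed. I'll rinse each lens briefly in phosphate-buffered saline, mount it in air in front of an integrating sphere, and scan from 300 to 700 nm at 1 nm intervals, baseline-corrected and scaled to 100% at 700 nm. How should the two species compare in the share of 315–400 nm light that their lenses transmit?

Let's begin with what is in each lens. Grey squirrels are active by day and have yellow lenses, with pigments that absorb strongly across the near ultraviolet. Rats have nearly colourless lenses that pass light until protein absorption takes over in the low 300s of nanometres.

Could freezing create or hide that difference? Thawing can add haze, which costs more at short wavelengths, so scaling at 700 nm won't fully remove it. But the sphere collects much of the forward scatter, and a few days frozen should neither destroy squirrel pigment nor make a rat lens yellow. We would need an almost complete loss of rat ultraviolet transmission to close the gap, whereas a modest shift is likely. We should let thawed lenses warm fully so that any cold clouding clears.

Could the rinse wash out the pigment? It is water-soluble, but it sits within a whole lens, and frozen dry storage gives it no bath to leach into. A brief rinse should remove very little.

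So we expect rats to transmit far more of the 315–400 nm light, roughly half or more, against nearly none, at most a few percent, for squirrels. The rat curves should reach half transmission at roughly 310–350 nm, and the squirrel curves only beyond 400 nm.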